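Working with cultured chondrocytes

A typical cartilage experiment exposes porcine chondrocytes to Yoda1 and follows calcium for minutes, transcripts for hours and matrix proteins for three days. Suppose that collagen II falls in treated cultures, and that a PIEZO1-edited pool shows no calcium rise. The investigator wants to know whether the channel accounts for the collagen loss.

Measure collagen in edited and control cells together, each against time-matched vehicle. Slow Yoda1 effects often vanish without PIEZO1, but minutes of calcium recording cannot guarantee this, and proteins may still shift when early transcripts are blunted. For each endpoint, divide the knockout's log fold change by the control's. Provided controls respond strongly, zero indicates complete dependence and one indicates none. Credit the channel only with the portion removed. Pools can contain functional cells, so test validated null clones before declaring any remainder off-target. Laboratories report differing outcomes, so verify yours.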